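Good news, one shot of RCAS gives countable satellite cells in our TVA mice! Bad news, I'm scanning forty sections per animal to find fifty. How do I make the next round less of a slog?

If you mainly need counts, switch to flow cytometry, which samples the whole muscle in one run. Digest with collagenase and dispase, gate live cells that are negative for CD31, CD45 and Sca1 and positive for integrin alpha-7 or VCAM1, and run the entire tube. Set the reporter gate on a fully stained no-virus muscle. Try one animal first, since digestion loses cells.

If you need position or morphology and inject into muscle, add a few fluorescent beads in a spare color to the inoculum and concentrate on the marked region, where labeled cells probably cluster. Use a slide scanner and QuPath to shortlist cells positive for both reporter and Pax7, then confirm by eye, sampling every group the same way.

You can also raise the yield. RCAS favors dividing cells, and one shot gives only a brief exposure. Concentrate it to at least 10^8 infectious units per ml, avoid refreezing, and inject on three consecutive days if your protocol allows. If regeneration suits your question, dosing two to four days after injury should give the biggest gain, and growing pups offer dividing cells without deliberate injury.

If you're studying quiescence, give the three doses by tail vein, which can label satellite cells without the needle injury that activates them. Success varies between labs, so compare the labeled fraction of Pax7 cells with your single shot in a few mice. Check MyoD and Ki67 at about three weeks before calling them resting, and give EdU during dosing to see whether they divided around infection.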